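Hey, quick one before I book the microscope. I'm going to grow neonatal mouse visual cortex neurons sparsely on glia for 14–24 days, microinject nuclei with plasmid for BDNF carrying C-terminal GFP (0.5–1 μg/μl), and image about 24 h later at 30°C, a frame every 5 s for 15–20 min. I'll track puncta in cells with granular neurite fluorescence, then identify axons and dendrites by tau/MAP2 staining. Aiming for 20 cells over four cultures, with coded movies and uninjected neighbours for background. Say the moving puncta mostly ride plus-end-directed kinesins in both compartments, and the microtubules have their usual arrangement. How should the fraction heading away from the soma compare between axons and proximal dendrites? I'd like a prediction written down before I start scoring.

The detail that sets your prediction is microtubule polarity. Axonal microtubules are almost uniformly plus-end-out, whereas proximal dendrites of mammalian neurons have roughly equal numbers pointing each way. A plus-end-directed kinesin therefore heads away from the soma in an axon, but can go either way in a proximal dendrite.

I did wonder whether the GFP tag or plasmid expression could put BDNF in the wrong place. To upset this comparison, though, it would have to change which motors carry the puncta or how the tracks are oriented, and you've specified both. A C-terminal tag leaves the signal peptide and prodomain in place, and you're selecting cells with granular fluorescence, as expected for vesicular packaging. Extra expression might change how many puncta enter each compartment, but it shouldn't erase the directional difference among those that move.

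So I'd write down: "The fraction of moving puncta heading away from the soma will be higher in axons, with a clear outward majority there and roughly half in proximal dendrites." Any dynein-driven minority will keep the axonal figure below 100%, and the dendritic split needn't be exactly even, since some kinesins prefer particular microtubule subsets.

Fix your minimum displacement and your rule for reversals before scoring, leave stationary puncta out of the denominator, and compare compartments within each cell where you can, accounting for culture. Go ahead and book the microscope.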